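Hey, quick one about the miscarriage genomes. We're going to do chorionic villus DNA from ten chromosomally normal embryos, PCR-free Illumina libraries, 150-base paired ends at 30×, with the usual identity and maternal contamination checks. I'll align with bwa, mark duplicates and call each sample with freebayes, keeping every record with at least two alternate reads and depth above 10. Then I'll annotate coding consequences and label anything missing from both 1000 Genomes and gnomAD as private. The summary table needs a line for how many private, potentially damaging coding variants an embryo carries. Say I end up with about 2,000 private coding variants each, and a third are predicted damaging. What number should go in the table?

Freebayes deliberately writes out weak candidate sites, including ones with near-zero quality or a reference genotype, and expects you to filter them afterwards. Two alternate reads out of 30 pass your rule, although a real heterozygote should have about 15. Across roughly 35 million coding bases, sequencing and alignment errors can easily produce thousands of such records, even at well-covered sites. Because random errors are usually missing from databases, your private category concentrates them, and many will be predicted damaging.

Your total fits that explanation. As a rough guide, I'd expect tens to a couple of hundred real coding variants absent from gnomAD per person, depending on ancestry. At 2,000, most are probably false, so I wouldn't put the resulting 670 in the table.

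Require a non-reference genotype, QUAL around 30 or higher, genotype quality of at least 20, about five or more alternate reads with support on both strands, and an allele fraction of roughly 0.3–0.7 for heterozygotes. Mask poorly mapping regions, and normalise variants on the same genome build before database matching. Plot allele fractions too: a pile-up around 0.05–0.15 would support the error explanation. Then inspect a sample of surviving calls and validate a few.

Leave that line pending, and enter the median and range after refiltering. It will probably be in the tens per embryo, but you can't get it by scaling down the current count.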